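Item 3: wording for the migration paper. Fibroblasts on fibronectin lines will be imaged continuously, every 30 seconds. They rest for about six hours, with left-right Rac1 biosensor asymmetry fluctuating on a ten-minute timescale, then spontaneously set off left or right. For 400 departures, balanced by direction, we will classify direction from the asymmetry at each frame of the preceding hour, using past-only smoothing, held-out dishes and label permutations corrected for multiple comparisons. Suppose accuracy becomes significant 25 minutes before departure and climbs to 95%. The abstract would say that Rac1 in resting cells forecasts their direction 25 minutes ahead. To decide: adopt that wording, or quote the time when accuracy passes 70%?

The cells rest for six hours, while their asymmetry fluctuates over about ten minutes. Each cell therefore goes through dozens of leftward and rightward excursions that lead nowhere, and the analysis keeps only the hour known to end in departure.

Where does decoding at successive times earn a forecasting interpretation? It does so in trials with an external cue, where time zero is set independently of the signal. Here the cell sets time zero, quite possibly through Rac1 itself. Nobody watching a resting cell would know which frame was 25 minutes before departure.

Suppose asymmetry is just correlated noise, and the cell leaves when an excursion crosses a threshold. Looking backward, left departures will be preceded by leftward excursions and right departures by rightward ones. Accuracy will rise from chance to nearly perfect over a few correlation times. With 400 events, significance at 25 minutes is quite plausible, even though an equally large asymmetry at an arbitrary resting moment would usually fade and say almost nothing about eventual direction. A lasting directional bias remains possible, but this curve would not establish it.

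Do the safeguards help? Past-only smoothing stops later movement leaking into earlier frames, held-out dishes guard against overfitting, and corrected permutations show that the association is real. None changes the fact that the frames were selected using a future event. Quoting the 70% crossing removes much of the dependence on sample size, but merely picks another point on the same curve, whose width could reflect only the persistence of the fluctuations.

A forecasting claim would need predictions made throughout rest, without knowledge of departure time, and scored against what followed, including all the excursions after which the cell stayed put. The planned analysis supports a narrower statement.

For item 3, adopt neither wording. Write that, in recordings aligned retrospectively to departure, Rac1 asymmetry increasingly matched the direction taken as departure approached, and leave the forecast and its lead time out of the abstract.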